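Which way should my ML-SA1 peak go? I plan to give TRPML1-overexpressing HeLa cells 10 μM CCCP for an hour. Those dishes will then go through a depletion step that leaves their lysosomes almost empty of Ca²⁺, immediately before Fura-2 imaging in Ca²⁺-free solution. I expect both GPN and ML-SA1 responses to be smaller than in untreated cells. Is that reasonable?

Yes, expect both to fall. An hour of 10 μM CCCP in TRPML1-overexpressing cells does enlarge the ML-SA1 peak while reducing the GPN response, but that requires lysosomes with Ca²⁺ left to release. Your depletion step leaves them almost empty. However readily the channels open, they cannot release Ca²⁺ that is gone, and your bath supplies none. GPN draws on the same exhausted store. Run the comparison with untreated cells as planned, and read the two small responses as the expected result of depletion.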